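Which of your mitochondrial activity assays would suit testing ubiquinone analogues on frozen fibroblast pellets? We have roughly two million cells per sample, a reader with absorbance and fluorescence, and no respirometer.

I'd choose a spectrophotometric complex II+III assay (succinate to cytochrome c), with citrate synthase for normalization. It depends on the membrane's own ubiquinone, so it can show whether an analogue restores or obstructs electron transfer. Both work on frozen cells in absorbance mode, whereas membrane potential and ATP synthesis assays need fresh material.

Resuspend each pellet in about 100 µL of 20 mM potassium phosphate, pH 7.5, and freeze and thaw three times. Expect a few hundred micrograms of protein. Preincubate 15 to 20 µg per well with 10 mM succinate and 0.3 mM KCN for ten minutes at 37 °C, add 50 µM oxidized cytochrome c, and follow 550 nm. Citrate synthase needs about 5 µg, read at 412 nm.

One pellet covers only around a dozen wells, so pool control cells for an initial range of 1 to 50 µM. Match the solvent throughout, and include antimycin and sample-free blanks at each dose, because reduced analogues can pass electrons straight to cytochrome c. Plot the total and antimycin rates beside their difference. If the difference shrinks only because the antimycin rate rises, the analogue may be bypassing complex III, and you haven't shown inhibition.

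To test whether the analogues are substrates, use them in place of decylubiquinone in complex I (340 nm, with and without rotenone) or complex II (DCPIP, 600 nm) assays. Complex II is easier in crude lysates, where high rotenone-insensitive background often makes mitochondrial enrichment necessary for complex I.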